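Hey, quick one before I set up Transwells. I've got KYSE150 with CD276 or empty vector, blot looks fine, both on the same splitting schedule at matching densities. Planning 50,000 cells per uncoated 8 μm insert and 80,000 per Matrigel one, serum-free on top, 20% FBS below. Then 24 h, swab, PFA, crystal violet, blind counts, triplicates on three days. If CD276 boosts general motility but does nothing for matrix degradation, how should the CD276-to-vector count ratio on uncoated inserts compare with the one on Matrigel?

Cells have to crawl through the pores in both setups, and Matrigel adds a barrier to get through first. If CD276 only improves motility, that advantage should carry into both counts, while the matrix slows both lines by a similar factor. The different seeding numbers cancel because you're comparing with vector within each insert type.

Could faster division inflate the CD276 counts? Your lines keep matching densities on the same splitting schedule, which argues against much of a growth difference. The assay also lasts only about one doubling, with cells starting serum-free, and any small growth advantage would affect both insert types. It won't meaningfully change this comparison.

So expect both ratios to be above one and roughly equal, with fewer cells crossing Matrigel per cell seeded. For example, a twofold increase on uncoated inserts should come with roughly twofold on Matrigel. Dividing the Matrigel ratio by the uncoated ratio should give about one, meaning the extra invasion is accounted for by motility.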